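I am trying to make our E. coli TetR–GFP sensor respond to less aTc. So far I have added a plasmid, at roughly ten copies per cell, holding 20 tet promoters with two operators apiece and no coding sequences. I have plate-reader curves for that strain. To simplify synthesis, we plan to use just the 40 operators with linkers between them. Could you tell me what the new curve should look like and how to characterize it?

Most people would first count binding sites, get 400 per cell for both designs, and predict the same curve. That underestimates the new plasmid. Bare, spacer-separated operators are stronger TetR decoys than operators within intact promoters, so expect a lower half-maximal aTc concentration, more uninduced GFP and lower fold induction.

A promoter can initiate transcription without a coding sequence, which may interfere with TetR binding. That explanation is unproven, spacing may contribute, and the bacterial evidence is narrow. You will need to measure how large the difference is.

1. Build bare arrays of 5, 10, 20 and 40 operators, since fewer than 40 will probably reproduce your current response. Use varied 10–30 bp spacers, leave out sigma factor binding elements, and add a downstream terminator.
2. Prepare arrays of 5, 10 and 20 promoters in the same backbone. Match designs by sites per cell, which is repeats × operators per repeat × plasmid copy number.
3. Use the sensor with the empty backbone as your zero, because the vector alone can change fluorescence and growth.
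4. Titrate all strains together, including zero aTc. Add several dilutions below your present lowest dose so that you do not miss the new transition.
5. Fit f(I) = αk + kIⁿ/(Kⁿ + Iⁿ). Here I is aTc concentration, αk is leak, k is amplitude, K is the midpoint and n is steepness. Fold induction is (1 + α)/α. Leave K unreported for nearly flat curves.
6. Plot K, leak and fold induction against site count, separately for each design. The counts that give equal effects tell you their relative potency.
7. Choose the shortest array that is sensitive enough and has tolerable background.
8. Passage it, preferably in a recA-deficient host, and confirm its length by restriction digest. Run flow cytometry too, since repressor decoys tend to increase variation between cells.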